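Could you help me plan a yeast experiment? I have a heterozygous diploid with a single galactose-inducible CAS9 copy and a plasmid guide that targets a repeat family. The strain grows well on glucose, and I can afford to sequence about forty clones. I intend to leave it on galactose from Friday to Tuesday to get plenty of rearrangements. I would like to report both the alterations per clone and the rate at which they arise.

I would shorten the induction. Four days will probably give about three alterations per clone, excluding aneuploidy, and so will a few hours. Cells that cut continuously mostly die, and most survivors have lost CAS9. They are still altered, probably because cutting itself provokes the loss of heterozygosity (LOH) or chromosome loss that removes the gene. After that, their genomes stop changing.

Here is how I would proceed.

1. Induce for two to four hours and move to glucose. Most cells should live. Repeated pulses are untested, so do not assume that their yields add up.
2. If you also run the weekend plates, use about a thousand times as many cells and plan for no extra events per clone.
3. Genotype the survivors for CAS9 without rejecting those that lack it. Put the event responsible in its own column, since survival selected for it.
4. Isolate cells that have lost the guide plasmid before analyzing them. Glucose does not fully silence Cas9.
5. Spend about ten genomes on a pilot. Expect a roughly even split between structural changes and LOH. Score a terminal deletion paired with a terminal duplication as one candidate rearrangement. Use chromosome gels or long reads to verify candidates and detect balanced changes.
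6. Map the breakpoints. Almost all those of deletions and duplications should sit in your repeat family. Most LOH breakpoints will not, which alone is no evidence of off-target cutting.
7. Report the rate from pulsed clones alone, dividing total events by clones sequenced and assuming that they arose in one division. Call it approximate, because Cas9 can linger. The weekend plates cannot supply a rate, since their effective exposure is unknown.

Trust your pilot over my numbers, which have been established only thinly. The timing of CAS9 loss is unmeasured, extra CAS9 copies could change the outcome, and these expectations do not carry over to haploids.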